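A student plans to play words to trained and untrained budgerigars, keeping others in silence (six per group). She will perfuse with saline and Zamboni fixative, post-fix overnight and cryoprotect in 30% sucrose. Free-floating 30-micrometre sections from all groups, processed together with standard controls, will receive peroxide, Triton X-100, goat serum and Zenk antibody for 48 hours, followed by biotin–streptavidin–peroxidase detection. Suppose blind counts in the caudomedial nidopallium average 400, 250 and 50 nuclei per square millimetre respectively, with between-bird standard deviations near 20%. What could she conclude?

Her standard deviations would be about 80, 50 and 10 nuclei per square millimetre, giving standard errors of roughly 33, 20 and 4. The closest comparison, trained against untrained, is a difference of 150 with a standard error near 39, so the rough 95% interval is 60 to 240. Both playback groups sit far above silence.

I did consider whether poor fixation or failed staining could produce the low counts, since an unstained nucleus looks like an inactive one. To explain these means, though, the fault would have to hide nearly 40% of positive nuclei in untrained birds and nearly 90% in silent birds while sparing the trained group. Perfusion followed by overnight post-fixation should fix a brain this small well, and 48 hours with detergent is ample for antibody access in 30-micrometre floating sections. With all groups processed together, occasional failures would give patchy sections or outlying birds across groups, which fits poorly with a steady 20% spread. Low Zenk expression is also what we expect in silence.

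The birds' own voices could contribute too, because this auditory region would respond if trained birds called back more. That would need a substantial difference in vocal output to explain a 60% increase on top of the same playback. Nothing given suggests one, and session recordings would let her check it.

She could conclude that word playback increases the density of Zenk-positive nuclei in the caudomedial nidopallium, about fivefold over silence in untrained birds and eightfold in trained birds, and that the response is about 60% greater after training. This supports experience-dependent auditory processing and is consistent with a role in auditory memory. Showing that the enhancement is specific to the learned words would take a further comparison with trained birds hearing unfamiliar words.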